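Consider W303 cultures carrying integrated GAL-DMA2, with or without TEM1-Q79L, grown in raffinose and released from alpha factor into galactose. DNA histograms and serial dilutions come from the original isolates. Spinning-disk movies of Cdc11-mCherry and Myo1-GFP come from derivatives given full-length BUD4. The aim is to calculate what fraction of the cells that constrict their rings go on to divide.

Each measurement arises from a genotype, a BUD4 allele and a particular step. The movies give constriction(repaired), while the histograms reflect division(truncated). Their ratio is meaningful only if the allele has no effect. Yet this suppressor restores clearance and growth with both alleles, and division by cytometry only with the truncation. Fixing one allele would conceal that dependence. It follows that we need defect (present or absent) × suppressor (present or absent) × allele (repaired or truncated), or eight strains. Score clearance, constriction, 1C return and growth separately, combine them within each allele, and then compare.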